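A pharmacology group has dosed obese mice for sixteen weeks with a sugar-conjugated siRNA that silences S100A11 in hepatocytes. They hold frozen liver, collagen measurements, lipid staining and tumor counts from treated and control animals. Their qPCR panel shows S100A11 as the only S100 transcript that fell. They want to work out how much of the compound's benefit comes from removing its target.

Start from how protein abundance arises. With mRNA level m, translation rate s and removal rate constant k, steady-state protein is P = sm/k. Writing R for a treated-to-control ratio gives:

R(P) = R(m) × R(s) / R(k).

Because qPCR supplies only R(m), it cannot establish that a protein is preserved. Short cultures need not reproduce a chronically treated liver's rates either. Both can therefore miss the partial S100A10 loss that may accompany sustained S100A11 knockdown. Evidence for that loss is limited to shRNA, so test this compound directly.

Measure both proteins with paralog-specific western blots, and both transcripts, in the same livers. Normalize, then calculate R(P) and R(m). For S100A10, R(P) clearly below one with R(m) near one suggests post-transcriptional loss.

In that case, observed change = S100A11 effect + S100A10 effect + interaction.

The S100A10 term tends to lower fibrosis and raise tumor numbers in fatty liver, potentially inflating one benefit and concealing another. Its sign for steatosis differs between labs, so determine it with an S100A10-only knockdown group. The unknown interaction rules out simple subtraction. Test attribution by restoring S100A10.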